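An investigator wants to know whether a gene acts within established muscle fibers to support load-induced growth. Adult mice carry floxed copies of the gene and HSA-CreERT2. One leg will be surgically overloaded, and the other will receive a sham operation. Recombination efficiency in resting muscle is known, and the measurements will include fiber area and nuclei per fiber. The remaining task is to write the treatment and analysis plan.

Most people would dose throughout overload to catch incoming nuclei. But deletion follows promoter activity, and differentiating satellite cells activate HSA, probably before fusing, so their defects could be blamed on fibers.

Instead, end tamoxifen two weeks before surgery. With efficiency e and N0 nuclei per sham fiber, e × N0 are recombined. Fusion raises the total to N1, leaving a fraction 1 − e × N0/N1 intact. Measure re-expression in situ, since substantial rescue makes negative results inconclusive.

Evidence is indirect and inconsistent across labs, so check sorted differentiating progenitors for recombination.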